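A rule drawn from typical positives undercounts the unusual ones. In crude preparations of algal lipid droplets, requiring enrichment over other fractions can exclude an abundant, genuine coat protein, possibly because contaminants dilute it and some of the coat is shed into the controls.

Similarly, drug-binding sites marked by a light-activated probe are often accepted only if excess drug prevents marking. Real sites for weak, greasy drugs can fail, perhaps because the probe binds more tightly. In both cases, a sensible confirmation becomes misleading when made compulsory.

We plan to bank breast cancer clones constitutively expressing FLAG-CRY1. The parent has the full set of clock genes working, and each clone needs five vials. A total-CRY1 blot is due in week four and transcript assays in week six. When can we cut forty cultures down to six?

Culling in week four would make extra protein compulsory, just as enrichment and competition were. Active clones could be destroyed before the assay able to recognise them.

Stable lines can contain less total CRY1 than their parent despite a more than tenfold rise in mRNA and stronger target repression. Evidence is sparse, but the probable cause is feedback on native CRY1 and its PER stabilisers. The final cut must wait until week six.

1. In week four, add a FLAG blot. Never cull for lack of increased total protein.
2. Maintain or freeze all full-length expressers, including faint ones.
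3. In week six, compare DBP mRNA with parental and empty-vector controls.
4. Bank six clones with reproducible repression beyond control variation, favouring those with reduced PER proteins and raised BMAL1.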